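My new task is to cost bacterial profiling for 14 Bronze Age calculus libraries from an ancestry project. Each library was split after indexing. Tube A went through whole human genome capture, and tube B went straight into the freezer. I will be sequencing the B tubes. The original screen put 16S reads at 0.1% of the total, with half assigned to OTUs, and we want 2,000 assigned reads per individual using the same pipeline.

Does the capture step affect my estimate? It matters when the sequenced material has itself been enriched for the human genome, because OTU assignment in calculus can then fall by about half despite a stable 16S proportion. My B tubes were set aside beforehand and never met the baits. They are ordinary shotgun libraries, so the screening rates apply directly.

I need 2,000 ÷ 0.5 = 4,000 16S reads, which means four million total reads per individual. I will request that depth with our usual margin and rarefy on assigned counts as normal.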